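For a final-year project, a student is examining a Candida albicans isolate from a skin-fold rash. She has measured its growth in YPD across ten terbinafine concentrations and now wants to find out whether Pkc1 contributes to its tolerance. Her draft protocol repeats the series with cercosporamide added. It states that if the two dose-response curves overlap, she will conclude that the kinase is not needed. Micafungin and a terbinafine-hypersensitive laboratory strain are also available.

**1. Which change would most improve her protocol, and why?**

She should use staurosporine as the inhibitor. Cercosporamide is more selective, but it can leave the terbinafine response unchanged even where Pkc1 matters, as the hypersensitivity of Pkc1-impaired mutants shows it does. Reportedly, it can even make hypersensitive mutants resistant. Overlapping curves would therefore not justify her conclusion. Its usefulness with fluconazole and fenpropimorph offers no assurance, because drugs sharing a pathway can differ in their compatibility with an inhibitor. The compounds may interact in an inactivating way, although this is unconfirmed and the generality of the problem is uncertain.

**2. How should she perform and score the revised assay?**

She first exposes the isolate to staurosporine alone at doubling concentrations from about 5 to 1,000 ng/mL. Her working dose is the largest that permits about 90% of normal growth, with 37.5 ng/mL serving as a point of reference. She then prepares terbinafine dilutions with and without that dose, making sure some allow more than half of normal growth on their own. Following 48 hours at 30°C, she measures OD600 and calculates:

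Percent growth = 100 × (sample − blank) / (control − blank).

Each control lacks terbinafine but has the same inhibitor dose as the sample. The lowest concentration leaving 20% growth or less is the MIC80, which she compares between the series.

**3. What can she conclude from either outcome?**

A reduced MIC80 favors a role for Pkc1, but staurosporine blocks many kinases, so proof requires genetic work in her isolate.

An unchanged MIC80 calls for controls. She confirms activity by showing that the inhibitor enhances micafungin. She then examines compatibility by asking whether it increases growth at inhibitory terbinafine concentrations or rescues the hypersensitive strain. Increased growth indicates antagonism, and rescue means she must switch inhibitors. If the compound is active and shows no interference, the negative result may be genuine.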